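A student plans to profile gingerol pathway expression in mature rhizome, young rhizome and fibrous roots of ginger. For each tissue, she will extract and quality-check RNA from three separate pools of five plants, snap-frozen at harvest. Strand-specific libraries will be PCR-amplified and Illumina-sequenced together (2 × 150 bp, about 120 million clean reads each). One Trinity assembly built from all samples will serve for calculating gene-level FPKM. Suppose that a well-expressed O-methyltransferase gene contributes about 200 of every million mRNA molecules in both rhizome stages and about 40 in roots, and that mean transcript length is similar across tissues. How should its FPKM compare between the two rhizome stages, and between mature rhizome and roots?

FPKM measures a gene's share of the sequenced fragments, corrected for its length. With similar mean transcript lengths across tissues, it should track the gene's share of mRNA molecules. The obvious prediction is therefore equal values in the two rhizome stages and a fivefold higher value in mature rhizome than in roots.

Could library preparation, assembly or counting distort this? PCR favours some sequences over others, and Trinity can fragment a transcript or merge close relatives. However, she is comparing the same gene across libraries made in the same way, sequenced together and counted against one assembly. A bias that halved recovery of this sequence would halve it in every tissue and cancel from the ratio. To change the answer, the error would have to be large and tissue-specific, such as severe degradation in one tissue. Snap-freezing and RNA quality checks guard against that, and summing isoforms at gene level removes much of the ambiguity in assigning reads. Sampling noise is also small: even at 40 per million, a transcript of typical length should yield a few thousand fragments per library. The three independent pools will show the remaining biological variation.

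The prediction stands. FPKM should be about the same in mature and young rhizome, and about five times higher in mature rhizome than in roots, a log2 fold change of roughly 2.3.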